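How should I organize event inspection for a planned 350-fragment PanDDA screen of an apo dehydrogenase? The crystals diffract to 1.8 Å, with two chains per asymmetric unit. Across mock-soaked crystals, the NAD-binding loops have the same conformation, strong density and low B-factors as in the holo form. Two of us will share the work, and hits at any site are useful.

Your workload depends on how many flags are real, and a method that flags every departure from a reference can be overrun by irrelevant ones. In plant genomics, for example, reads placed on the wrong repeat produce clusters of nonexistent variants. The equivalent in apo screens is a cofactor loop that wanders between crystals, filling the list with false events. That is the usual reason to co-crystallize with saturating NAD.

It requires loops that loosen when the cofactor is absent, however. Yours remain ordered and in the same position across soaked crystals, which is local evidence that resolution alone could never provide.

Keep the apo form and inspect as usual. Group events by site, divide them between you, work down from the strongest, and refine the fragments that fit their event maps.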